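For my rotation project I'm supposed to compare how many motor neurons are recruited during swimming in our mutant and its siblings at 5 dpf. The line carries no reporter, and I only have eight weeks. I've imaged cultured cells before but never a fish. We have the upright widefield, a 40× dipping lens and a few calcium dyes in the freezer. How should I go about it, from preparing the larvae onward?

I'd skin the larvae, bathe the intact muscle in Calcium Green-1 AM and image the same day. This needs no crosses or injections and labels most local motor neurons, probably through their axons, plus a few other cells. Check the freezer for that dye, since other AM esters would need validating. You'll also need Pluronic F-127 and α-bungarotoxin.

Dissolve 50 µg of dye in 20 µl of 20% Pluronic in DMSO and dilute 1:50 in Ringer's. Anesthetize larvae in 0.02% buffered tricaine and peel the midbody skin on both sides, sparing the muscle and its axons. Bathe for a full hour in the dark, then wash well.

Paralyze in a drop of 1 mg/ml bungarotoxin for about ten minutes. Mount sideways in 1.5% low-melting agarose in Ringer's and rinse for 15 minutes, because tricaine silences the neurons. Always use the same level, such as above the anus. Image with GFP filters at 10 to 20 Hz in dim light, evoking swims with a brief tail shock five to ten times, two minutes apart. If possible, have someone help you record a motor nerve, since shocks also trigger escapes and faster swimming recruits more cells. Otherwise, describe your result as stimulus-evoked recruitment.

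Subtract background and count a cell as recruited when its ΔF/F exceeds three baseline standard deviations. Report the fraction of labeled cells recruited, because filling varies, and check that both groups have similar labeled cell numbers and positions. Aim for 10 to 15 fish per genotype, treat each fish as one replicate, and genotype afterward to stay blind.

Book weekly crosses and confirm your animal approval now, then allow two weeks for practice, four for data and two for analysis. If loading is poor, backfill at 4 dpf by injecting about 1 nl of 20 to 25% Calcium Green-1 or OGB-1 dextran (10,000 MW) in 10% Hanks' into two or three muscle segments. If both are failing in week three, ask someone to inject an mnx1-driven GCaMP plasmid at the one-cell stage.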